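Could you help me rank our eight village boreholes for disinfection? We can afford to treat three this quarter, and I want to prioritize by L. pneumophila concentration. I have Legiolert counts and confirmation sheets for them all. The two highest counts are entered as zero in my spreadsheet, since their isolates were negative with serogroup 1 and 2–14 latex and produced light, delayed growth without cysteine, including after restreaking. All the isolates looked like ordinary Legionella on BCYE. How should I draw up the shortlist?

Most people would sort the spreadsheet and take the top three, but that could leave your two worst boreholes untreated. A single L. pneumophila strain can be latex-negative and also grow sparsely without cysteine, even after restreaking. Replace those zeros with the original counts, marked "presumptive L. pneumophila." Run mip qPCR on the positive well fluid or MALDI-MS on the colonies, and retain each count if either identifies the species. Restore a zero only if other positive wells and any positive dilution trays also fail to confirm. Then rank the boreholes.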